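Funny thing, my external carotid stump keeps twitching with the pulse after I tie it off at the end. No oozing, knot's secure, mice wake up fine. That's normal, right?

Yes, that's normal. The stump is a short blind pouch attached to the carotid bifurcation, so every pulse in the common carotid nudges it. With the far end cut free, there's little to hold it still, and the movement looks quite dramatic under the microscope.

A dry stump, a secure knot and a mouse that wakes well are just what you want. Before closing, make sure any temporary ties or clips are off and watch for half a minute with flow restored, since that's when the knot is under full pressure.

There's no need to add another tie or cauterize it. Let the stump settle back without a twist, moisten the field with warm saline and close as usual.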